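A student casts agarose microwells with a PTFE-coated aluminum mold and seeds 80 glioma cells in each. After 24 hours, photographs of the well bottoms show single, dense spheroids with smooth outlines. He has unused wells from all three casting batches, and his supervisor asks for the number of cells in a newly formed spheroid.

Question 1: Why might "80" be the wrong answer?

Answer: It is an upper bound. Unmolding can scar the walls even when the mold is coated, and cells lodge in the scars without needing to adhere. Perhaps a tenth to half are held back, most of them for days, while the remainder still form a dense spheroid.

Question 2: How should he obtain the number?

Answer: He should count about ten dispenses of stirred suspension and seed labeled cells into several wells from each batch. The essential step is to image the whole depth of each well at a defined starting time. Delivered cells minus those outside the aggregate gives the starting number, which nuclear counts in a few early aggregates can confirm. He reports it beside the seeded number, with standard deviation, well count and time.

Question 3: Could he simply deduct a typical loss?

Answer: No. The range is poorly documented and may vary with mold, geometry and cells. Without imaging, he can only report 80 seeded and say that incorporation went unmeasured.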